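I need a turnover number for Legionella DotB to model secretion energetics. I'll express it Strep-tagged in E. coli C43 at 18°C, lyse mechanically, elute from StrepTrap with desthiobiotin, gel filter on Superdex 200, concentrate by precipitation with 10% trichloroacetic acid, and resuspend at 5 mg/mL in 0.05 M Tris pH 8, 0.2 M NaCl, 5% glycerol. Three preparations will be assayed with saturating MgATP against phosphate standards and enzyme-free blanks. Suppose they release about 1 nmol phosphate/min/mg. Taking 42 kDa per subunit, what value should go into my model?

The conversion itself is simple. One milligram of a 42 kDa subunit is about 24 nmol, so 1 nmol/min/mg gives 0.042 per minute per subunit, or about 0.0007 per second. That is one ATP every 24 minutes, which is very slow for a secretion ATPase. It also assumes that every milligram in your assay is folded enzyme like that in the cell.

Your concentration step undermines that assumption. Cold expression, desthiobiotin elution and gel filtration are gentle, but 10% trichloroacetic acid precipitates proteins by unfolding and aggregating them. DotB needs an assembled hexamer, and resuspending the pellet in Tris and salt is unlikely to restore much of it. Recovery would need to be nearly complete for your number to hold, whereas most or all of the protein will probably be inactive while still counting towards the mass. A good gel filtration peak only describes the sample before the damage, and three preparations will agree because they all suffer it.

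Your controls don't cancel this error. The standards calibrate phosphate detection and the blanks subtract spontaneous ATP hydrolysis, but neither contains anything brought in with the protein. At such a low rate, that matters: just 0.01% by mass of a contaminant that survives or refolds, working at 10 µmol/min/mg, would supply the whole signal. You therefore can't confidently treat the result even as a lower bound for DotB.

I wouldn't put any value from these preparations into the model. The 0.042 per minute is only the apparent activity of acid-denatured material, and no correction factor can recover the native rate. Assay the gel filtration fractions directly or concentrate them by ultrafiltration, confirm that the protein remains hexameric, and measure initial rates alongside an identically purified Walker A mutant. Use that new turnover number, labelled as basal activity, since DotB may run faster when engaged with the secretion machinery.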